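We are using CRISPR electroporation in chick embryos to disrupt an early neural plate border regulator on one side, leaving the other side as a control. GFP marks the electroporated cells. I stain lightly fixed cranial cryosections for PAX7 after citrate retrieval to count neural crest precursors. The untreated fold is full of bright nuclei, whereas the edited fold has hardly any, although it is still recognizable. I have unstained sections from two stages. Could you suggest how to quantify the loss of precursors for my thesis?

Before measuring a loss, find out whether edited precursors are visible to your stain. A border regulator may control how much PAX7 each cell makes. If so, cells could remain in the fold while dropping below detection. The bright opposite side offers no protection against this, since its cells make the normal amount.

I would proceed as follows, making every staining decision on the edited side.

1. Select consecutive 10–12 µm sections through well-electroporated folds. Include the stage at which precursors most likely persist, as you need to show that you can detect edited ones somewhere.
2. Rehydrate in PBS and photograph the GFP now, because heat and acetone can destroy its fluorescence.
3. Make three sets, each with a section that will receive no primary antibody.
4. Heat the first in pH 6 citrate for 15 minutes at 95°C and let it cool for 20 minutes. Give the second 10 minutes in −20°C acetone followed by 10 minutes of drying in air. Give the third both treatments in that order.
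5. Block all sets with 5% horse serum and 0.5% Triton for 1–3 hours at room temperature.
6. Leave anti-PAX7 on overnight at 4°C, wash, and apply secondary at room temperature for 45–60 minutes.
7. Adopt the treatment that shows specific nuclei best in the edited fold, and use it throughout.
8. Count nuclei per fold area on each side. Present intensity per nucleus separately, from sections processed identically.
9. Follow the GFP-positive cells with other crest markers, such as SOX9 or TFAP2B, bearing in mind that your target might regulate those too.

Acetone's advantage for faint PAX7 is only thinly documented, in mouse muscle, so your three sets will tell you whether it carries over. Until these checks are finished, your thesis should describe fewer detectable PAX7-positive cells and leave precursor loss open.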